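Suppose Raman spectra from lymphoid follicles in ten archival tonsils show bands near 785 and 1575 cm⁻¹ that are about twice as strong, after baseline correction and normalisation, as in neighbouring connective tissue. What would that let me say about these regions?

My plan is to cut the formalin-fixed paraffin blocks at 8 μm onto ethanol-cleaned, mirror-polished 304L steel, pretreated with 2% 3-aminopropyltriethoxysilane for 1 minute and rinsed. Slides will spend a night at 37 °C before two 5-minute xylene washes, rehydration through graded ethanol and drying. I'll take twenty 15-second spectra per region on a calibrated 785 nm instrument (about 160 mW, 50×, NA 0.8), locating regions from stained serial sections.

Both bands are characteristic of nucleic acids: 785 cm⁻¹ comes from pyrimidine ring breathing and the phosphate backbone, and 1575 cm⁻¹ from adenine and guanine. The question is whether your preparation could produce that pair selectively in follicles.

The silane lies within the sampled depth and has its own spectrum. However, a brief, rinsed treatment leaves a film of roughly nanometres beneath micrometres of tissue. To double these bands it would have to rival the tissue signal and follow the follicle outlines, and it does neither. The steel itself contributes little Raman signal, and its reflection boosts both bands along with the rest of the spectrum.

Two short xylene washes may leave some paraffin, and retention can differ between tissues. Its main peaks, near 1063, 1133, 1296 and 1440 cm⁻¹, miss your bands, so it could matter only through normalisation. It would need to roughly double the reference signal in connective tissue, which would be obvious from the sharp wax peaks. Xylene and ethanol also extract lipids, but fixed chromatin stays largely in place.

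The laser could char a dry section and create a carbon band near 1580 cm⁻¹. That band would be broad, come with another near 1350 cm⁻¹, and leave the 785 cm⁻¹ increase unexplained. Thin tissue on heat-conducting steel also makes it less likely.

You could therefore say that the follicles are richer in nucleic acid, relative to the material you normalised against, than the neighbouring connective tissue. That is what densely packed lymphocytes with little cytoplasm should show beside collagen-rich stroma, and your stained sections should agree. The twofold figure describes relative composition, so it doesn't mean twice the DNA per cell or demonstrate proliferation, and these bands don't cleanly separate DNA from RNA.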